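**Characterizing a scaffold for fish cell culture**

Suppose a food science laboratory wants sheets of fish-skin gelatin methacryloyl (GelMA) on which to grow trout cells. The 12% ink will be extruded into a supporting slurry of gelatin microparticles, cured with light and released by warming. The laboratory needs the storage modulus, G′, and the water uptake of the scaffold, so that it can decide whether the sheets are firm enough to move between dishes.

Take both measurements on released prints. A molded disc is easier to make, but it can badly overstate the stiffness of a printed sheet. Cell-free, 95% functionalized porcine GelMA at 10%, printed pneumatically into the FRESH v2.0 gelatin bath, comes out more than ten times softer than its castings and swells about twice as much, even at 100% infill. Trapped particles may melt out and leave pores, although weaker curing, dilution or poor filament fusion could also be responsible. With fish GelMA at another concentration, the size of the gap needs checking.

1. Prepare about three independent batches, because prints vary more than castings. Print solid slabs from each and record the extrusion pressure.
2. Cast slabs from the same batches, matching the thickness and light exposure.
3. Cure a few extra prints for longer.
4. Melt away the bath, and rinse prints and castings identically.
5. Punch 8 mm discs and measure G′ between sandpaper-faced parallel plates at 1% strain and 0.1 rad/s. The usual temperature is 37 °C, but for these cold-water cells use the culture temperature.
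6. Soak separate discs for a day in the culture medium at that temperature. Weigh them wet, freeze-dry them and weigh them again. Swelling is wet mass divided by dry mass. Saline can give a different answer, and swelling cannot replace the modulus.
7. Divide cast G′ by printed G′ for each batch. If the longer cure closes much of the gap, adjust the curing.
8. Measure seeded prints at the ages when they will be moved.

Until these values exist, dividing the cast G′ by 15–20 gives a rough guess borrowed from porcine material. A 9 kPa casting would suggest a sheet of 450–600 Pa. Plan the handling for a gel that soft, and report the modulus of the printed sheets as the scaffold's stiffness.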